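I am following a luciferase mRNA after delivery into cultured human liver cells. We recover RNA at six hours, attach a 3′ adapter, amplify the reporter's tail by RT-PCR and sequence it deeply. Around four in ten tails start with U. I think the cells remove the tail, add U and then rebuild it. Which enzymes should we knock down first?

Hold the knockdowns until you have measured that U another way. Ligation-PCR can greatly exaggerate uridine at the start of a tail, and no reanalysis of those reads can rule this out. Make ribodepleted, randomly primed libraries from the six-hour RNA and collect at least a few dozen reporter reads crossing into the tail, checking the boundary against your template. For each early position, divide U calls by reads covering it. Pursue enzymes only if both location and frequency match the amplicons. Otherwise, report the signal as possibly technical, without a rebuilding model.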